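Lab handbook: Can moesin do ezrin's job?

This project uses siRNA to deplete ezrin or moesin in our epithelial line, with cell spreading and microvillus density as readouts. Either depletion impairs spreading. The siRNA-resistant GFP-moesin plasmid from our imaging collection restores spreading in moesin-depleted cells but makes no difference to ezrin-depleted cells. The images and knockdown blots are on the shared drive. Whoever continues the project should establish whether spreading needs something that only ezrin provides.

Repeat the failed rescue with untagged moesin before calling any function specific to ezrin. GFP can reduce a protein's activity or obstruct its binding partners. The fusion may retain enough function to restore moesin's own job completely, yet too little to take on ezrin's, even in the same spreading assay.

1. **Build untagged, siRNA-resistant moesin and ezrin.** This step can reverse the conclusion. Use a vector that makes GFP as a separate protein, so you can still find expressing cells.
2. **Give each knockdown empty vector, untagged moesin or untagged ezrin.** Run GFP-moesin alongside. Rescue of the matching knockdown shows that each construct works, and the crossed conditions test substitution.
3. **Compare expression by immunoblot.** Use a moesin-specific antibody to see both forms, because a poorly expressed fusion can resemble one impaired by its tag.
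4. **Compare every rescue with both the unrescued knockdown and control cells.** The first comparison shows whether spreading improved, and the second shows whether it returned to normal.
5. **Base the conclusion on untagged moesin.** If it rescues ezrin depletion, moesin can substitute at that expression level. If it fails despite adequate expression and rescue of its own knockdown, while ezrin succeeds, you have evidence for an ezrin-specific function.
6. **Judge each direction and readout separately.** Restored spreading does not imply restored microvilli, and substitution may work in only one direction.

Until then, report: "GFP-moesin rescued depletion of moesin but not ezrin. The tag may limit substitution, so native moesin remains to be tested."

Tagged and untagged proteins often agree. Evidence for this error is narrow, and its frequency and mechanism are unsettled, so the parallel comparison is how you find out for your protein.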